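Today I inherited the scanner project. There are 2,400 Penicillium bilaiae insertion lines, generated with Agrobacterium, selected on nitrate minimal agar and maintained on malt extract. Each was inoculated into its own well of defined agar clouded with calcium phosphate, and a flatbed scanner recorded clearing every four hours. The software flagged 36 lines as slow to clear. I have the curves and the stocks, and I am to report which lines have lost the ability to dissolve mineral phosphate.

Clearing needs a growing colony, so a flat curve could simply mean that the fungus starved. I am tempted to dismiss that because the lines were selected on minimal agar. However, those plates also carried bacteria and untransformed hyphae, which might have supplied missing nutrients until malt extract took over. I have no proof of such feeding, but I also have no record of purified lines growing repeatedly on minimal agar alone.

Would a handful matter? Their share of flagged lines is f × p / h, meaning collection frequency times chance of being flagged, over the hit rate. My hit rate is 1.5%, and a line that cannot grow will almost certainly be flagged. Supposing a frequency of 0.5%, that would be a third of my list. I need the real number.

First, I will take all 36 through single spores on malt extract, verify that they carry no bacteria, and wash the conidia.

Second, I will put equal spore numbers into separate wells of malt extract, antibiotic-free selection agar and phosphate agar. At a week I will score diameter and density against the parent.

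Third, I will offer sucrose, glycerol, ethanol and succinate individually as carbon sources in minimal agar.

Fourth, I will assign provisional labels. Lines thriving only on malt are candidate auxotrophs, lines weak everywhere have general defects, and lines failing on particular carbon sources have utilization defects.

Fifth, I will try pooled and then single amino acids, vitamins and nucleobases, and swap nitrate for ammonium to catch assimilation defects. I cannot name a biosynthetic gene from poor growth, since peroxisome mutants can behave similarly.

Sixth, I will rescan with and without supplements and measure biomass in parallel cultures. The parent gets every treatment, because nitrogen source affects acidification. If growth and clearing return together, I will call the defect nutritional.

My report will count each class and leave gene assignments open until complementation or independent deletion.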